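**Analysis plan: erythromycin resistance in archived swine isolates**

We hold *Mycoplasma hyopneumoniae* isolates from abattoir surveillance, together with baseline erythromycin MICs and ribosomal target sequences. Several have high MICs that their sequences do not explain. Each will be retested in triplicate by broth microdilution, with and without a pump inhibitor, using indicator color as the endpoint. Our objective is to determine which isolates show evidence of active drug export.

The primary outcome will be the untreated MIC divided by the MIC with 5 µg/mL reserpine. Reproducible values of four or greater will suggest efflux. We will avoid the usual 20 µg/mL because it suppresses this organism's growth, which can inflate the ratio. The lower dose can still reveal shifts of several hundredfold. Since tolerance is documented in only one lineage, an isolate will enter the analysis only if its reserpine-only and solvent-only cultures change color together. Any delay will trigger retesting with less reserpine. Colony counts will verify tolerance in representative isolates.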